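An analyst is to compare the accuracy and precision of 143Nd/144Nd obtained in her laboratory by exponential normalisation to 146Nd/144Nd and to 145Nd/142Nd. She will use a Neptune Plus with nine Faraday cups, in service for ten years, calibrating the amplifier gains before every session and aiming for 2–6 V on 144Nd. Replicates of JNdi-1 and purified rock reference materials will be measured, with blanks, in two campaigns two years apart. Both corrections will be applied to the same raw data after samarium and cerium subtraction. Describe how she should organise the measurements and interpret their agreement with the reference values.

Applying both corrections to the same data gives a paired comparison. The 145Nd/142Nd pair has the same mean mass as 143Nd/144Nd, which reduces sensitivity to departures from the exponential law, but it depends on good cerium subtraction.

Could worn cups bias the comparison? Gain calibration corrects only the amplifiers, and a 20 ppm efficiency error in the 146 cup would shift the conventional result by roughly 10 ppm while leaving the other untouched. However, JNdi-1 and the rocks use the same cups, so this factor cancels when each correction is referenced to its own JNdi-1 mean for that session. Slow wear between campaigns cancels too. Any raw offset describes her instrument as a whole, which suits a comparison of performance in her laboratory.

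She should therefore keep one cup configuration, bracket every few rocks with JNdi-1 at matched intensity, randomise replicate order, and monitor blanks, cerium and samarium. She should use mutually consistent normalising values, 0.7219 for 146Nd/144Nd and about 0.3051 for 145Nd/142Nd, taken at full precision. For each correction and campaign, she should report the raw JNdi-1 offset from 0.512115, the standard-adjusted rock offsets, replicate 2SD and the paired differences.

The more precise correction is the one with consistently smaller replicate scatter, and the more accurate is the one whose adjusted rock values lie closer to the references in both campaigns. If both agree within combined uncertainties, their accuracy is indistinguishable.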